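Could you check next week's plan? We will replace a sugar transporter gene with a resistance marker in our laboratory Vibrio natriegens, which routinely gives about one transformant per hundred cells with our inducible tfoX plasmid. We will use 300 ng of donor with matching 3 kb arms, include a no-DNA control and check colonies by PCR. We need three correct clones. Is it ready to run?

The one thing that made me pause is that you drive a process with several inputs through just one of them. That can leave most of a cell's ability unused, provided that another input is in short supply. Some Vibrio isolates respond poorly to tfoX, probably for want of the second regulator, QstR. With those, I would try expressing both before deleting the nuclease gene dns.

At one transformant per hundred cells, however, your strain evidently has enough QstR for the job. Strong transformers gain little from extra, and you will have far more colonies than you need.

Go ahead with your usual plasmid. Plate dilutions that give separate colonies, check that the no-DNA plate is clear, and keep three clones with the correct PCR products.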